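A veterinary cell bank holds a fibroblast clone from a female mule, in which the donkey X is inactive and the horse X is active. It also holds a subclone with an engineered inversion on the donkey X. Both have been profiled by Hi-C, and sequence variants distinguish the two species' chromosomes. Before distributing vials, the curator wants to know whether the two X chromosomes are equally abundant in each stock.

**Which reads should the curator count?** She should use only pairs joining different chromosomes, excluding X–X pairs. Contacts within a chromosome can exaggerate the inactive X's abundance.

**What does she calculate?** Assigning each end by its own variants, she divides the donkey/horse ratio on X by the pooled donkey/horse ratio on balanced autosomes. Equal abundance gives about 1. Genomic DNA should confirm this, since the evidence comes from mice.

**Why not normalize total counts to the original clone?** The inversion may alter folding and increase the exaggeration, leaving a false gain after division.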